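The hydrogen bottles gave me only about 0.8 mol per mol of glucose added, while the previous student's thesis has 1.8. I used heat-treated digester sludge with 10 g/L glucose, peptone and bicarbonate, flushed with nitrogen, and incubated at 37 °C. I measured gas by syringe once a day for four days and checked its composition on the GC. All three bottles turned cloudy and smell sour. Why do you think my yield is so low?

Most likely the bottles acidified and stopped before using all the glucose. At 10 g/L, the acids can overwhelm a modest bicarbonate buffer, and hydrogen production falls sharply below about pH 5. Good bottles smell sour too, so measure pH and residual glucose now, plus organic acids if you can.

These are the causes I'd consider, in order:

1. The buffer ran out. A pH near 4.5 or lower with leftover glucose points to this. Use 5 g/L glucose with 100 mM MES, starting at pH 6.5. Also check whether the thesis reports yield per mole consumed, since your 0.8 becomes 1.6 if half the glucose remains.

2. Gas built up or went uncounted. Accumulated hydrogen inhibits its own production, and pressure encourages leaks. Use crimped butyl stoppers, leave at least half the bottle as headspace, shake, and vent every few hours during peak production. Count the hydrogen remaining in the headspace as well as what you withdrew.

3. The sugar went to lactate or ethanol. Suspect this if glucose is gone but there is little butyrate. Treat fresh sludge at 90 to 100 °C for 20 to 30 minutes, timed from when the sludge itself reaches temperature.

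4. Hydrogen was consumed. Homoacetogens can survive heating, and show up as falling hydrogen with rising acetate late in the run, so stop when production levels off. Methane on the GC would mean the heat treatment was inadequate.

For the next run, compare your current recipe with the buffered 5 g/L version in triplicate, venting both frequently, and include a blank without glucose. At 1.8 mol/mol, 100 mL of the new medium should give about 125 mL of hydrogen at 37 °C, plus CO₂, so use pressure-rated bottles and vent last thing in the evening.

If the pH holds but glucose use drags or the yield stays low, compare bottles with and without 20 mg/L ferrous sulfate heptahydrate. Clostridia need iron for growth and hydrogenase, and peptone may supply too little, though sludge often brings enough. If that doesn't help, try another sludge source, ideally the one used for the thesis.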